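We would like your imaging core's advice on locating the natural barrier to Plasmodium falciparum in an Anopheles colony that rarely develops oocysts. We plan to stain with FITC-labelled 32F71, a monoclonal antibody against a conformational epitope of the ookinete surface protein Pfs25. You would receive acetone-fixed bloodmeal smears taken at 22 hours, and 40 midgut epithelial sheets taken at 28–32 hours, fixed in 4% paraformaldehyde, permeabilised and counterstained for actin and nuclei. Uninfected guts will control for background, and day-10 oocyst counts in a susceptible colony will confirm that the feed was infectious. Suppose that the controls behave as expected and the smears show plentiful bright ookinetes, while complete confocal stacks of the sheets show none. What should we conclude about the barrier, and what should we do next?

At face value, ookinetes form in the meal and never enter the epithelium, which would put the barrier at the peritrophic matrix or the cell surface. Before accepting that, I'd ask what else changes between the bright sample and the blank one.

The sheets are later, but 28–32 hours should still catch invading or recently arrived parasites, and Pfs25 normally persists into young oocysts. Sparse invasion could escape a few sections, but hardly forty complete stacks if it occurred at ordinary rates. Rapid destruction within the tissue is possible, although I'd expect some labelled remnants. Poor antibody penetration seems unlikely to erase everything in a permeabilised single cell layer.

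The fixative also changes, and that could remove every signal at once. Acetone precipitates proteins, whereas paraformaldehyde chemically modifies and crosslinks them. A monoclonal against a conformational epitope depends on one folded patch, which may survive the first treatment and be lost in the second. I don't know that this happens to 32F71, but nothing here excludes it. Uninfected guts show only that background is low, the oocysts show that the feed was infectious, and the smears show that the antibody works after acetone. No control shows that it can see an ookinete prepared as the sheets were. Epithelia full of invisible parasites would give just these results, with the real barrier acting during or after traversal.

So I'm confident that ookinetes develop in this colony, but I wouldn't yet conclude that they fail to invade. Next, I'd take duplicate smears from one ookinete-rich meal and process one with acetone and the other through the exact sheet protocol, finding the parasites by shape and nuclear stain. If paraformaldehyde kills the signal, switch the sheets to a fixation that preserves it. Then repeat the imaging alongside susceptible-colony sheets from the same feed, collected and stained identically. Once those show ookinetes in the epithelium and yours remain empty, you have good grounds to place the barrier at or before the earliest stage of invasion.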